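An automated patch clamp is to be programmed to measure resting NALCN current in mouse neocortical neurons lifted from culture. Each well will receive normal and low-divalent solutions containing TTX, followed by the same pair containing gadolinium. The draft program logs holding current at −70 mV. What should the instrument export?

Export currents from steps spanning −100 to −50 mV. In conventional recordings from such cultures, the Gd³⁺-sensitive response reverses near −60 mV, so a small resting signal needn't mean little NALCN. Check your lifted cells by calculating D(V), the low-minus-normal difference less that difference in Gd³⁺.

If D(V) runs linearly toward zero near 0 mV, read it at rest. Otherwise, calculate 0.7 × D(−100), which assumes pure, ohmic NALCN and can err either way. Monitor seals and confirm by knockdown. Report this estimate beside the resting current, marking it unresolved unless the most negative steps show a conductance plateau without decay.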